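A broth culture is supposed to reveal whether a bacterial mutant can grow. Yet one mutant with a single respiratory oxidase fails when it arrives from blood agar, and thrives when it arrives from a solidified form of the broth. The reason is unknown.

My other reading concerns cultured rat fat. Angiotensin II turns down a fat-handling gene in tissue from fed animals collected at midday, but not after a fast, probably because fasting depletes a relay protein. In each case, the material's previous circumstances reach into the assay.

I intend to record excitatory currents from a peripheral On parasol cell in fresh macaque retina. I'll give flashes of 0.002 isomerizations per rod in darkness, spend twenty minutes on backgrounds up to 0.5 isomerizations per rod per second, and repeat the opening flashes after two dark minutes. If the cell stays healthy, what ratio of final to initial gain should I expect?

The two blocks match in stimulus but differ in what leads up to them, and a physiological adjustment need not end when its trigger does. Light exposure takes the place of the agar or the fast, although I assume no common mechanism.

For direction I need retinal knowledge. A nonlinearity suppresses weak dark responses, keeping gain just under maximum, and it appears to weaken after exposure even when bleaching is negligible. My ratio may well exceed one, by an amount I can't predict. Even a ratio of one could hide rundown.

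So I won't judge health by that ratio. I'll finish the dark measurements, at several flash strengths, before any background. Straight afterward I'll establish a reference near 0.05 isomerizations per rod per second, returning with fixed flashes after each test level. There a stable cell should give a ratio of one within trial-to-trial uncertainty, and I'll exclude stretches that persistently depart from it.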